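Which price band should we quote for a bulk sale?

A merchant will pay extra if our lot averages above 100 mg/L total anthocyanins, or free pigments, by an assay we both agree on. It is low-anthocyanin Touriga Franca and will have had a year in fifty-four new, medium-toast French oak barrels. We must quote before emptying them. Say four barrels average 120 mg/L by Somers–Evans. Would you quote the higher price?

I wouldn't on those four. For that wine and wood, Somers–Evans anthocyanins have a barrel-to-barrel standard deviation of 30–50% of the mean. This ratio, the CV, is about ten times what you get for color intensity or total phenols. At 40%, your 95% interval would run from roughly 45 to 195 mg/L, well into both price bands.

Before agreeing on the assay, pull two separate samples from six barrels near the year's end. Run Somers–Evans in triplicate, with each pair split across days, and send the same samples for liquid chromatography. That can deliver CVs of 3–10% in other oak-aged reds, and your samples will show whether the advantage carries over. If pairs disagree as much as barrels do, sort out handling and repeat. If pairs agree and only chromatography is tight, propose it for the contract, with a threshold agreed for that assay.

Then sample n = (t × CV/d)² random barrels, where d is your percent margin and t is the 95% Student's value at n − 1 degrees of freedom. A 40% CV needs about thirty for ±15%. Quote the premium when the whole interval clears the threshold.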